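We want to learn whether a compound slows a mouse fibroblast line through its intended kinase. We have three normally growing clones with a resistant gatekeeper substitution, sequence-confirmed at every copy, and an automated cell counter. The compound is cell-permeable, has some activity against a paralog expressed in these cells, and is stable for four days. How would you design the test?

Most people would ask about leftover wild-type alleles, but your sequencing settles that. I'd look instead at using proliferation to judge an altered protein when something else could take on its job. Such a handover makes the original seem unimportant. In bacteria, deleting one defence against incoming DNA can switch on another, so the deleted defence appears to have done very little.

Your substitution may be a partial deletion in effect, with the paralog as the replacement. A gatekeeper mutant can lose half its activity and still grow normally, apparently by relying on another kinase. Since your compound reaches the paralog, the clones might be no more resistant than their parent, or less so, and you'd reject a real target. This comes from one malaria kinase, so in fibroblasts it is a possibility to test.

Begin by measuring phosphorylation of a separate substrate, normalised to enzyme amount. If the mutant is weak, try other substitutions and keep the most active resistant one. Then run full curves on parent and clones with your compound, a selective paralog inhibitor, a second target inhibitor that the mutant resists and that spares the paralog, and an unrelated drug. Resistance specific to target inhibitors supports your mechanism. Hypersensitivity to the paralog inhibitor, without any to the last two, points to compensation and leaves the question open.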